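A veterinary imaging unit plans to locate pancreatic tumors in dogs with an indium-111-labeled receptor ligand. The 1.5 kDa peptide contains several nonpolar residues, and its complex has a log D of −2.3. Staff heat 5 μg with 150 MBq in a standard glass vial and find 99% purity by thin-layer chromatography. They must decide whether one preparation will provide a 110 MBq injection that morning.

Reporting nearly 150 MBq as available could overstate the supply fivefold or more. Chromatography describes the solution alone, while nonpolar residues can anchor most of a few micrograms of peptide to glass, even when the complex is hydrophilic. The provisional budget should be below 30 MBq. This allowance has little data behind it and must give way to measurement.

Label 5, 15 and 30 μg in silanized vials, with an untreated control, at the working volume and heating conditions. Assay each drained vial and its contents. Recovery is withdrawn activity, corrected for decay, divided by initial activity. The deliverable dose is the product of initial activity, recovery, purity and decay factor.

Extra peptide lowers molar activity, which is MBq divided by nmol. Here, 15 μg is 10 nmol and gives 15 GBq/μmol. A reduction is not automatically harmful, since tumor uptake may be best with some carrier present, but excess competes for receptors. Establish the useful range for this ligand in dogs, then verify a reproducibly recovered formulation at full scale.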